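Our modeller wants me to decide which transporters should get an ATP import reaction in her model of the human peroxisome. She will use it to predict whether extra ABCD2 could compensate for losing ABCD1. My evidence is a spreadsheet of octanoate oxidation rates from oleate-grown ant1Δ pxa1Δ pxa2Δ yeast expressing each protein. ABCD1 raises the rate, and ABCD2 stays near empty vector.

I cannot enter zero for ABCD2, because that could build a false negative into every prediction. Oleate yields oleoyl-CoA, which apparently competes with ATP at ABCD2 while largely sparing ABCD1, with its preference for longer chains. I will regrow the strains overnight on 2% ethanol without oleate or Tween 80, which preserves enough β-oxidation, and reassay against ethanol-grown vector. Since competition is only inferred, I will also add oleate to parallel cultures. A gain on ethanol earns ABCD2 a provisional reaction, pending confirmation with a peroxisomal ATP sensor.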